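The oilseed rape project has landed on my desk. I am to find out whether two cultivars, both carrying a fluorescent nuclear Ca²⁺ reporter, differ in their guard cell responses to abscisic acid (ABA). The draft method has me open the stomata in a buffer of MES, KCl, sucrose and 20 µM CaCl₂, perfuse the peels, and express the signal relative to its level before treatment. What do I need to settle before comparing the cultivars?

Each trace comes from measuring one nucleus repeatedly and calculating (F − F₀)/F₀, where F₀ is its mean fluorescence before treatment. Anything the nucleus does in those early minutes therefore enters every value I report.

In perfused Arabidopsis peels, guard cell nuclei fluctuate without ABA when the buffer contains 20 µM CaCl₂. Omitting that calcium largely prevents the background, and fluctuations still follow the hormone. That knowledge comes from Arabidopsis, so in rape I will regard buffer calcium as a possible source of background. Following the draft blindly, I could mistake such activity for a cultivar difference.

I will open peels of each cultivar in full buffer for 3 h under light. Then I will image matched sets for 45 min with and without the CaCl₂, ending with 100 mM CaCl₂ to be sure that quiet nuclei have a working reporter. If rape follows Arabidopsis, I should see calmer traces without the addition. On that result, I will keep full buffer for opening and record both cultivars' baselines without added CaCl₂.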